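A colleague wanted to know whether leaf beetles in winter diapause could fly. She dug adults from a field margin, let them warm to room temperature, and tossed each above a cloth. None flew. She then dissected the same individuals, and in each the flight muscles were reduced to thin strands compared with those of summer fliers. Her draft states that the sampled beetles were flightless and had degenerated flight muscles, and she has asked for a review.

The conclusion is sound. A failed toss deserves suspicion when an insect might have a working flight apparatus and merely lack a reason to use it. Dormant darkling beetles that shelter from rain can behave that way, ignoring a throw but flying from a wet tile that stands in water. Calling such animals flightless would confuse willingness with ability.

Here the dissections settle the matter. The very beetles that fell lacked the muscle needed to power their wings, so a stronger urge to escape could not have made them fly. Some beetles do break down their flight muscles during diapause, and tossing backed by dissection is an appropriate way to document it. No additional behavioral test is needed.

She should report the collection date, the test temperature, the number tossed and the condition of the muscles, with the summer specimens as her reference. The statement can stand as written because it refers to the beetles she sampled. To learn when flight returns, she can continue the same routine through spring.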